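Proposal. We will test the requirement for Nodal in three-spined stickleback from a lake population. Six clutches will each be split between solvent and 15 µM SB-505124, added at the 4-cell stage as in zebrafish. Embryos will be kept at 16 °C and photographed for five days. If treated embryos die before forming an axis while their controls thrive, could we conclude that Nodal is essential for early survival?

Review. Uneven egg quality is the obvious objection, but splitting every clutch between treatments answers it.

My concern is that the moment of exposure has been carried across species untested. An embryo's tolerance of a compound can change as it develops, and the safe period in one species doesn't establish the safe period in another. Death may then reflect when the compound was given and reveal little about its intended target.

Medaka offer a warning with this very drug. They disintegrate if treated before the blastula stage, for unknown reasons, yet 7.5 µM added to blastulae gives intact embryos with missing somites, severe nervous system defects and frequent cyclopia. No such restriction has been established for stickleback, so this is only a suspicion. If it holds, you would claim a survival function on ambiguous evidence and lose the embryos that could have shown patterning defects.

Please add a pilot that crosses cleavage and blastula starts with several concentrations, such as 7.5, 15 and 30 µM, each with solvent siblings. Include 15 µM added about 20 hours after fertilization at 16 °C, which is a working condition in stickleback. Score survival and phenotype separately. If timing is responsible, early starts should destroy embryos at a dose that leaves later-treated ones whole but malformed. Run the main experiment from a stage that preserves survival, at the lowest dose giving consistent defects.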